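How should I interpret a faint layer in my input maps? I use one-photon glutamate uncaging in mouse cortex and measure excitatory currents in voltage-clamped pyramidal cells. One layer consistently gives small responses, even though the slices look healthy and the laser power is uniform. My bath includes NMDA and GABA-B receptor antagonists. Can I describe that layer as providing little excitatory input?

You cannot tell yet, because its excitatory cells may be connected but failing to fire. Released glutamate also reaches fast parvalbumin (PV) interneurons, which are thought to inhibit their neighbors before those reach threshold. Some layers lose more than others. Your GABA-B antagonist spares this rapid inhibition, and adding a GABA-A antagonist invites epileptiform bursts.

Instead, switch PV cells off for a moment. Use PV-Cre animals 2–4 weeks after injecting Cre-dependent halorhodopsin, with expression spanning the mapped area. Turn on wide-field 593 nm illumination 7 ms ahead of each UV pulse and end it 60 ms afterward. Cell-attached recordings should show labeled PV cells falling silent.

Run the grid with and without illumination in the same neuron. Total the amplitudes of EPSCs arising at 3–25 ms, less spontaneous rate × mean amplitude × 22 ms, and calculate the on/off ratio per layer. That is your own test of an effect with only limited evidence behind it.

Judge connectivity from the illuminated map, remembering that it remains a minimum. The ordinary map describes drive with inhibition intact.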